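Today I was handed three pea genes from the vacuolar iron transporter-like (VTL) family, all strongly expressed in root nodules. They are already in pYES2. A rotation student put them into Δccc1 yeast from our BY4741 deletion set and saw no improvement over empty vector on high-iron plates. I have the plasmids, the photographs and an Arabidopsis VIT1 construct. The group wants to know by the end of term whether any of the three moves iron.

Most people would pick fresh transformants and spot them again. Those would all still be BY4741, though, and that may be the trouble. Plant VTLs can fail in that background yet give partial rescue in DY150, a W303 derivative. The reason is unknown and the evidence is narrow, but moving our plasmids across will test it directly. Changing the host comes before any other troubleshooting.

1. I will ask for DY150 Δccc1 and its wild-type parent today. If nobody can supply them, I can delete CCC1 in another W303 strain, which I would then have to validate.
2. I will record the student's result as a failure to complement in BY4741, inconclusive until repeated in DY150.
3. I will transform the new mutant separately with each pea gene, empty pYES2 and VIT1, and give the parent empty pYES2. If I can borrow a VTL known to complement, I will include it, since VIT1 may work where weaker activity stays invisible.
4. I will match cell densities and spot fivefold serial dilutions on synthetic galactose medium without uracil, with and without 5 mM FeSO4.
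5. Before scoring, I will confirm that everything grows without added iron, and that iron suppresses the empty-vector mutant while the positive controls grow. Poor separation means titrating the iron.
6. I will judge each pea gene against the empty-vector mutant, because real rescue may be well below wild-type growth.
7. Only for genes that also fail in DY150 will I move on to lower iron concentrations and checks of protein accumulation and localisation. Even a failure after all that leaves transport in pea possible.

If a gene rescues, I can tell the group that the result supports removal of iron from the cytosol. It will not settle whether the iron goes into the vacuole or out of the cell, which other metals the protein carries, or where it sits in a nodule.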